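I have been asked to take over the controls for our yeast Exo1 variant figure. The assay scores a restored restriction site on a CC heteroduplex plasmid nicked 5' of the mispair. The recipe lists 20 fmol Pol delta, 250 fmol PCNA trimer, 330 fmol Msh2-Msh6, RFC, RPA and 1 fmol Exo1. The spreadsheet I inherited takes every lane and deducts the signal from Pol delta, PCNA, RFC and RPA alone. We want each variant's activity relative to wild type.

Msh2-Msh6 outnumbers PCNA here: 330/250 is about 1.3. At that ratio its PCNA interaction should almost eliminate strand displacement by Pol delta, whether or not it binds the mispair. So the spreadsheet deducts a signal that my variant tubes will hardly contain. A dead variant would come out negative, and a weak one might look dead.

I need the core mix alone, with Msh2-Msh6, with each Exo1, and with both. I expect product from the core, almost none with Msh2-Msh6, and recovery when active Exo1 joins it. Calling the Msh2-Msh6 lane without nuclease B, I will calculate relative activity as (variant − B) / (wild type − B), using the complete reactions. I can leave Pol delta alone.

I will also tabulate mature product separately from total cut DNA, since displacement leaves a flap that slows one fragment. The ratio is only a guide under our conditions, so I will titrate Msh2-Msh6 and add a nuclease-free tube with PCNA in excess. If product returns there, I can trust that B is low because of suppression.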